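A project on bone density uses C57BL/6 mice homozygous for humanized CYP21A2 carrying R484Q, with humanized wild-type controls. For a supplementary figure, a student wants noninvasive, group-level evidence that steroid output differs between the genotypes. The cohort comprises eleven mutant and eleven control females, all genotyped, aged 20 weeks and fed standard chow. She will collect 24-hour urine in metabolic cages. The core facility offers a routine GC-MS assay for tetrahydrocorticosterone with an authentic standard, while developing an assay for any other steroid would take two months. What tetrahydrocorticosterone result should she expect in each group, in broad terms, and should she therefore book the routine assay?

The core would report how much of one corticosterone metabolite reached the collection tube, which is several steps away from adrenal output. The first step is sound. Mouse adrenals essentially lack 17-hydroxylase, so corticosterone is their main glucocorticoid, and making it requires 21-hydroxylase. Tetrahydrocorticosterone therefore lies downstream of your mutation, and the humanized controls account for the gene replacement itself.

The strongest objection is that enzyme capacity can fall without daily output falling. Low corticosterone raises ACTH, the adrenals enlarge, and accumulating progesterone pushes more material through the weakened enzyme. With a mild allele, that could erase the difference. R484Q, however, leaves very little activity, so complete compensation is less likely. A day in a metabolic cage is also stressful, and controls should raise their secretion more than mutants already drawing on their reserve. That favours separation, although the result will not represent resting output.

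Could metabolism hide the difference? Mice send much of their corticosterone into faeces and other metabolites, so this assay samples only a fraction. That is adequate for comparing groups unless the fraction shifts substantially with genotype, and matching sex, age and diet removes the main other influences. Accumulated precursors cannot readily refill the pool, because they still need a 21-hydroxyl group, while chromatography and mass spectra against an authentic standard should distinguish their metabolites.

Oestrous stage and incomplete urine recovery will add scatter, but eleven animals per group should reveal a large reduction. A progesterone metabolite might separate the genotypes more sharply, yet you do not need to classify individuals, and a supplementary figure hardly warrants two months of development.

Book the routine assay. Expect measurable tetrahydrocorticosterone in controls and a lower group average in mutants, probably still detectable and with some overlap. I am moderately confident of that direction and unsure of its size, since adrenal compensation risks narrowing the gap. Report it as amount excreted per 24 hours under metabolic-cage conditions.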